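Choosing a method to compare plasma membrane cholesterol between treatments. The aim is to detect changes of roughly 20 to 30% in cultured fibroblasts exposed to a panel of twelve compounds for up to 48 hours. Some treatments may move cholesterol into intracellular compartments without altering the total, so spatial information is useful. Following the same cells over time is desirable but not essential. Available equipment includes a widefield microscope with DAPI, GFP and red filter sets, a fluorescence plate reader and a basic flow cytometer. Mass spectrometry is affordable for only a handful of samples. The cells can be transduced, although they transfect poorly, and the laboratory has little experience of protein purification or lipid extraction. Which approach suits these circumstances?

I would stain live cells with a fluorescent D4 probe, the cholesterol-binding domain of perfringolysin O, and measure it by flow cytometry, with filipin imaging in parallel to show redistribution. Added externally, D4 reports only the plasma membrane. Get purified GFP-D4 from a collaborator or protein facility, or use labelled ALOD4.

These probes detect accessible cholesterol above a threshold, so a 25% change in content can produce a much larger change in signal.

1. Run a pilot. Titrate the probe over roughly 2 to 20 µg/ml. Deplete cholesterol with 0.5 to 5 mM methyl-β-cyclodextrin for 30 minutes without serum, and raise it with cholesterol-loaded cyclodextrin. Proceed if mild depletion is reproducibly detectable. If untreated cells barely stain, try the more sensitive D4H variant.
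2. Screen at 6, 24 and 48 hours in three independent experiments with vehicle controls. Keep confluence and serum batch constant, since both affect cholesterol.
3. Detach gently, stain for 30 minutes in serum-free buffer at a fixed temperature, wash and read promptly. Compare median fluorescence of live single cells, subtracting an unstained control for each compound.
4. Fix parallel wells in 4% paraformaldehyde and stain with 50 µg/ml filipin for an hour in the dark, without detergent. Use the DAPI filters, focusing in transmitted light because filipin bleaches quickly. Overnight U18666A at about 2 µM provides a control for lysosomal accumulation.
5. Check total cholesterol in hits with an Amplex Red kit, normalised to protein. Save mass spectrometry for the best few, remembering that whole-cell measurements miss redistribution.

If you cannot obtain protein, or following individual cells becomes important, make a low-expressing lentiviral mCherry-D4H line. It reports the cytoplasmic leaflet, although small changes are hard to quantify by widefield. Expressed lipid probes can tie up their target and disturb trafficking, so check that the line's filipin pattern matches that of untransduced cells. Filipin alone is adequate for spotting intracellular accumulation, but unreliable for a 20% surface change.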